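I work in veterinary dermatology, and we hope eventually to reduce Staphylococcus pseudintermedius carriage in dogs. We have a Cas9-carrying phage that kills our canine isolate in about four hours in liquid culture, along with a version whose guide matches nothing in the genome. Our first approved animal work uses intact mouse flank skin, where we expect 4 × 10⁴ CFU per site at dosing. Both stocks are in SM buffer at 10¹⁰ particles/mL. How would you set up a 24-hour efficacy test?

Put the phage in a hydrogel, and make sure the flank stays moist for at least those four hours. A small dose of SM buffer will evaporate in about a quarter of an hour. The phage may inject its DNA in that time, but dried cells probably make too little Cas9 and guide RNA to be killed. You could see no effect even with hundreds of particles per cell.

Start by finding a sterile aqueous gel free of antimicrobials, including preservatives. Test that it harms neither your phage nor your isolate.

Next, run a pilot to time how long a layer stays wet on a mouse. If it dries too soon or gets licked off, increase the amount or fit a non-absorbent cover, and do the same in every group.

The dose is MOI times CFU at treatment, so an MOI of 500 means 2 × 10⁷ particles per site. Dilute your stocks fivefold to 2 × 10⁹ per mL and take 10 µL. Shortly before use, stir this gently into about 40 µL of gel, or whatever amount your pilot supports.

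Prepare targeting, non-targeting and phage-free gels alike, because wetting the skin can itself shift the counts. With the mouse anesthetized, apply the gel from a positive-displacement pipette and spread it to the edges of the colonized area. Leave it wet, and let each animal wake alone, away from loose bedding.

At 24 hours, plate the bacteria from each site, including any on the cover. Subtract the targeting group's mean log₁₀ CFU from that of the non-targeting group in the same vehicle. If there is no difference, look at moisture first.

I am extrapolating from limited S. aureus evidence, and better contact or retention could account for the gel's benefit. Running both phages in SM buffer as well will tell you whether the vehicle matters for your species.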